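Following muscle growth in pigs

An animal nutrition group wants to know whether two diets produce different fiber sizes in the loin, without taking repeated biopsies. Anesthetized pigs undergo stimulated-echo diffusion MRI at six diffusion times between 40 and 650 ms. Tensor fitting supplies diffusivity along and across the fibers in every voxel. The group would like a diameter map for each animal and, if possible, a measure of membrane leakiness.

A hurried analysis is likely to report fibers that are too thin and membranes that are too leaky. It fits the random permeable barrier model with free diffusivity, D0, set equal to axial diffusivity, which is probably too high. The radial signal then appears more restricted than it is, so the membrane time scale τ falls and membrane density ζ rises. An excess of a few tenths of a µm²/ms can remove tens of micrometers from the diameter.

The most important work is therefore to calibrate D0. For each pig, average radial diffusivity over a large loin region at every diffusion time, and fit D0, τ and ζ freely. Divide this D0 by the animal's mean axial diffusivity at times above 50 ms. Then fix each pig's D0 at the cohort ratio multiplied by its own axial mean, and bound τ around the regional estimates.

Healthy human legs suggest a ratio near 0.9 and bounds of 350–750 ms. Those values lack histological confirmation and may not transfer to pigs. Guessing low is no safeguard, because too small a D0 inflates diameter severely.

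To make the maps, build 100 random dictionaries of 1,000 model curves, with ζ between 0.1 and 3 and independent noise at the measured level. Find each voxel's best match in every dictionary and take the median. Diameter is a = 2√(D0·τ)/ζ.

Random parameters already yield diameters mostly within 25–100 µm, so compare the fitted histograms with such draws. Repeat the fit with D0 raised and lowered by 10%. Crowding at the lower τ bound suggests excessive D0, while crowding at the upper bound suggests the reverse. Retain the regional free fits as a cross-check, since smoothness does not establish accuracy.

Compare the diets by diameter, trusting rankings more than absolute sizes. Permeability, κ = √(D0/(4τ)), largely restates the constraints and cannot answer the question about leakiness.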